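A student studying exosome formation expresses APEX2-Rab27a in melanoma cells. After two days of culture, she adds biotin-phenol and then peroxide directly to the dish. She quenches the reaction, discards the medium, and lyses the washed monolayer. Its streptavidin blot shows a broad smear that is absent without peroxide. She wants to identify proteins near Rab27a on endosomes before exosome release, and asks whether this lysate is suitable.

Biotin marks proteins near active enzyme during the peroxide pulse, so the result depends on where the targets are at that moment. Vesicles already secreted into medium can escape detectable labelling, possibly through dilution, and should therefore be pelleted before the reaction. Her targets, however, are on endosomes inside cells, and the medium is thrown away. Cells label well on the dish, as her peroxide-dependent smear confirms. It follows that the standard procedure is right. She should capture proteins from this lysate on streptavidin beads and analyse them alongside the no-peroxide control.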